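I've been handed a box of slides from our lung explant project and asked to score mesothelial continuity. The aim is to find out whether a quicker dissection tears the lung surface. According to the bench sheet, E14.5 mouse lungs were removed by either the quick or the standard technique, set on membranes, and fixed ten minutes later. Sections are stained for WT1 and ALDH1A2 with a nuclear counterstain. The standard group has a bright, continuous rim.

Can I trust a gap in that rim? I wouldn't after six to eight days at an air-liquid interface, since both markers can stop outlining even undamaged control lungs by then. But these sat on their membranes for ten minutes, so they are effectively fresh tissue, and the standard group stains as it should.

I'll use ordinary continuity scoring. I'll code the slides, measure the unstained share of each perimeter, check the counterstain for torn edges, and compare techniques with one value per lung. Extra breaks will count against the quick dissection.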